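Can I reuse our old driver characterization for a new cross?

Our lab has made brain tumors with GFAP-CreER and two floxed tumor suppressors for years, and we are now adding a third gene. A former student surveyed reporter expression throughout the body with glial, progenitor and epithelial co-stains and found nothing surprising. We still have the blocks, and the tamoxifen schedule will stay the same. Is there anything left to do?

Yes, recut the blocks and stain for CD31, especially in skin. Go vessel by vessel, checking thousands of endothelial cells for reporter by confocal microscopy, because rare positives easily pass for adjacent Schwann cells. At least one GFAP-CreER line labels a little skin endothelium, which those co-stains could not identify. Your earlier cross cannot clear that lineage either: losing Pten and Trp53 causes no cutaneous vascular lesions, whereas additionally losing Ptpn12 makes angiosarcoma almost universal. Labeled endothelium would not guarantee tumors with your genes, but it would warrant checking regularly for dark skin lesions.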